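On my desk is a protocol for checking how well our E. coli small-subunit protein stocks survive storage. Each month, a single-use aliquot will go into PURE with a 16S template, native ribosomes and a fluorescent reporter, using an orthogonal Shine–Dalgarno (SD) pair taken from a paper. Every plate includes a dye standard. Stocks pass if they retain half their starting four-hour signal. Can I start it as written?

Reader drift over the months is the natural concern, and the dye standard covers that. I'm less comfortable with a pass mark that assumes the signal vanishes when the tested material fails. If something else in the assay can generate the same output, that portion persists however far the sample decays, and the test becomes too forgiving.

Here native ribosomes go into every reaction, and they outperform subunits assembled from unmodified parts. If their translation of the reporter made up over half of the starting signal, a completely dead protein stock could keep passing. Smaller leak would still exaggerate shelf life. It may not happen with our reagents, since some labs detect no leak from published SDs and others see about 10% of normal expression, but the protocol isn't ready until I know.

I'll first give the published reporter and a normal one to native and engineered subunits separately, alongside a blank without 16S. If native output from the published one is at background and matched output is well above it, the pair stays. If not, I'll try complementing both the standard strong SD and the anti-SD, supplying purified bS1 separately, and repeat the test. This can cut leak to about 2%, which is background, and it's harmless here that those subunits also read other messages. Then I'll hold native 30S at 0.03 µM and put a well without the 16S template on every month's plate.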